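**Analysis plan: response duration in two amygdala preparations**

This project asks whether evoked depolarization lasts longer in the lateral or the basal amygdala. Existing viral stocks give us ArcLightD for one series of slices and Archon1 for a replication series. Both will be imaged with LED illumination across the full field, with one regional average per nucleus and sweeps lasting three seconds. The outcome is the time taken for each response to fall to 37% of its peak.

Decay times will be extracted only after baseline correction in both series. Archon1 receives no exemption for its photostability in laser-lit cells. In LED-lit tissue it may fade by several percent per sweep, exceeding ArcLightD, and this would artificially shorten its upward responses. Because that expectation is weakly documented, we will measure it directly.

1. Every field will supply stimulus-free sweeps of matching exposure and length.
2. For each nucleus, we will tabulate resting brightness, absolute loss and 100 × (F_start − F_end) / F_start before filtering.
3. Unlabeled slices viewed through both filter sets will indicate how much background contributes.
4. We will subtract the stimulus-free trace from the evoked trace and divide by resting fluorescence.
5. A held-out stimulus-free sweep will undergo the same correction. If its residual is comparable to 37% of the response peak, we will not report that decay time.

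Nuclei will be compared within each indicator, since ArcLightD population signals decay roughly half as fast.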